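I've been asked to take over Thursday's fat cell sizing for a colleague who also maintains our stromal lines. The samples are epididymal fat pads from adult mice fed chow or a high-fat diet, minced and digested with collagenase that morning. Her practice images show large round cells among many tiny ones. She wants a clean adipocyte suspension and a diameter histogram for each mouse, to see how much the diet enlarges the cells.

The usual first move is to let the adipocytes rise and collect the top layer. Is there any reason to hesitate?

There would be if they had differentiated in a dish. Such cells may sink or float, for reasons still unknown, so both fractions need inspecting. Six-day OP9 pellets can contain every stage from about 7 to 40 µm, many above 35 µm, and call for gentle size sorting. Human marrow stromal, mouse ear mesenchymal and C3H10T1/2 cultures can give floating adipocytes.

Mine come straight from fat pads. Floating in buffer takes a lipid volume fraction above about 0.4, and a mature tissue adipocyte, nearly filled by one droplet, is comfortably past that. Ordinary flotation is right.

I'll strain each digest through coarse mesh, let the cells rise, and draw off the liquid and sediment beneath them. After washing gently in warm buffer, I'll mix, sample with a wide-bore tip and photograph the cells. Then I'll measure intact adipocytes, excluding bare oil drops, and plot each mouse's histogram.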